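Read quickly, the worm case says that the repressive sites in the lin-28 gene don't matter: delete them in a fluorescently tagged strain, and expression rises with no developmental trouble. But untagged worms do develop defects. The tag weakens the protein just enough to hide the excess, while the parent strain looks normal.

The nanoparticle case invites a similar slip. I'd assume that a fluorescent phospholipid stays in the shell of an mRNA particle with the other phospholipids. Premixed Rhod-DOPE actually reports volume, probably because its negative charge carries it inward with positive lipid. Both times, there is a perfectly good signal from something that behaves unlike the molecule it represents.

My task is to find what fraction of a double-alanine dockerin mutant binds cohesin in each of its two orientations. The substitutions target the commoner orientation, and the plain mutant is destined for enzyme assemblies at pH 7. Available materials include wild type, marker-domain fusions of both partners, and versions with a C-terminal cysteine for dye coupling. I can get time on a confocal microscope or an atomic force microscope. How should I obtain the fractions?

With smFRET, I'd also be relying on a representative. Like the lipid probe, my dye may suit one environment better than another, and each orientation offers a different one. Like the worm tag, it could pass inspection in wild type and mislead only beside an edit. The direction differs, though, and I couldn't deduce it from either case. In this complex, a terminal dye can destabilise one orientation and make a weak mutation look total. I might report zero for what is still the majority.

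I'll therefore check that the two orientations differ mechanically and, if so, base the answer on pulling, with site-specific tethers, accepting only traces in which both partners' marker domains unfold. I need four samples: mutant and wild type, each with and without dye. For each I'll express the targeted fraction f as odds, f/(1−f). Labelled over unlabelled mutant gives the dye's contribution, and unlabelled mutant over unlabelled wild type gives the mutation's. The number I hand on will be the unlabelled mutant's fraction.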